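Dear student,

A biochemist who sees a fluorescent probe tumbling slowly in cell extract naturally assumes that it has caught its target. Yet leftover DNA and RNA give that signal too, probably by thickening the liquid, so extracts rich in them seem rich in target. Any indirect reading can mislead when something else raises it. Now consider your project.

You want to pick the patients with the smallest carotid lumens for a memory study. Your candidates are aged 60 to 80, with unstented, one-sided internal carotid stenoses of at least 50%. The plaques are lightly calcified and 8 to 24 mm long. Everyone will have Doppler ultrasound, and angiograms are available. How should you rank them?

Velocity is the tempting choice, but your lesions vary in more than tightness, and a ranking favours whatever feeds its score. Velocity is your tumbling signal, and length may be your DNA, so you could recruit long lesions while missing tighter short ones. You cannot digest length away, so you must model it.

From about 7 mm, longer lesions can give faster jets at equal lumen area, although viscous resistance suggests the reverse. Nobody knows why, and laboratories disagree. Measure total length L in millimetres, in diastole, in the longest view. For peak velocities comfortably above 2.02 m/s, estimate area in mm² as 0.31 × L/(velocity − 2.02). These estimates are rough, so before recruiting, check against angiographic densitometry that they beat velocity alone.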